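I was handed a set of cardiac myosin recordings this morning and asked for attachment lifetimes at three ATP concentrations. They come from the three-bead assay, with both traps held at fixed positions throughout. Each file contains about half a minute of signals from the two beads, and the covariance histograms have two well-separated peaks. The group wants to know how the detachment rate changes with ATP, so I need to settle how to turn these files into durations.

These dips arise because bound myosin stiffens the link to the surface and reduces the beads' shared motion. With isometric feedback, covariance can briefly rebound mid-attachment, and I would first join events across gaps under two covariance windows wherever motor-bead force stayed off baseline. But these traps never moved, so no feedback was acting and that concern does not apply. I will detect passages from the unbound peak to the bound peak and back, discard events shorter than two windows, and fit the lifetimes with that cutoff included.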